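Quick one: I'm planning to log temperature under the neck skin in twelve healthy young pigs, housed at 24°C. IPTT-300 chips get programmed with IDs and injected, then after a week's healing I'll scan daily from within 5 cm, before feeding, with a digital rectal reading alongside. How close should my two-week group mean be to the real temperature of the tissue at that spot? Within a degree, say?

I start with what the chip senses, which is the temperature of its own glass capsule. It is passive, powered only briefly by the reader, and sits in equilibrium with the surrounding tissue, so self-heating should be negligible. Scanning distance determines whether I get a reading, with little bearing on its value. Any warmth left from healing would be real tissue temperature, and should be slight after a week.

Could calibration error or noise amount to a degree? These chips are factory calibrated for roughly 32 to 43°C, with errors typically of a few tenths of a degree. Under the neck skin of a young pig at 24°C, I would roughly expect 37 to 38.5°C, comfortably within that range. Reading noise shrinks over 168 scans, and individual chip offsets partly average out over twelve chips. A bias shared by the batch would remain, but it would have to be well beyond normal performance to reach a degree.

Then I consider the rectal comparison. If the tissue were really at core temperature, I would expect the two means to agree within a few tenths. But tissue under the skin loses heat to the room, so chips reading a degree or so lower would be unsurprising, and would not show that they were inaccurate. For a direct check of batch bias, I could read a few spare chips in a stirred 38°C water bath against a reference thermometer.

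So yes, I would expect your group mean to be within a degree of the true tissue temperature at that spot, and probably within about 0.3 to 0.5°C as a rough estimate. It will represent that site at your pre-feeding scan time, and will probably lie below the rectal mean.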